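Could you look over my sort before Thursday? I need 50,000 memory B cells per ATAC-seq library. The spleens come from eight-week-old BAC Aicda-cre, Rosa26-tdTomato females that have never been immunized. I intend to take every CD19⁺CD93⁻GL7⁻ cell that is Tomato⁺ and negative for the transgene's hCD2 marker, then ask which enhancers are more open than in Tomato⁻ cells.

That gate may yield mostly naive cells. Cre can fire during B-cell development, and those cells stay red after losing CD93. This varies between labs, so check your mice first. Divide the Tomato⁺ percentage in transitional T2 cells by that in mature non-germinal-center cells. With steady labeling and equal survival, a ratio near one means development explains most of the label. For the libraries, demand separate evidence of memory by taking only IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺. Accept losing unswitched memory, and reach 50,000 by pooling spleens without loosening the gate.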